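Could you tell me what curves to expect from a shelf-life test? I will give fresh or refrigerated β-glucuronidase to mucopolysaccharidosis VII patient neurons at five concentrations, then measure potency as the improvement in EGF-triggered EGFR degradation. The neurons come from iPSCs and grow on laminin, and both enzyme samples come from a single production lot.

Lot variation can't confuse this comparison, since you have only one lot. However, your measure of repair assumes that the one process being watched is broken. When cells have several paths to a destination, disease can spare some, and a spared path reads the same with or without treatment.

You are watching EGFR, which these neurons can degrade normally. Expect two flat curves, making even fresh enzyme seem useless.

The defect can be cargo-selective. On limited evidence, the coxsackievirus and adenovirus receptor (CAR) persists in patient neurons, probably because of its lipid-raft entry route, and enzyme restores its degradation. Keep using neurons, since progenitors don't show this, and run CAR beside EGFR in healthy, untreated and freshly treated cultures. Bind recombinant canine adenovirus type 2 fiber knob at 200 ng/mL for 15 minutes at 4°C, switch to ligand-free medium at 37°C, and blot CAR at 0, 0.5 and 2 hours, extending if healthy cells need longer. Compare storage conditions only once fresh enzyme gives a clear rescue.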